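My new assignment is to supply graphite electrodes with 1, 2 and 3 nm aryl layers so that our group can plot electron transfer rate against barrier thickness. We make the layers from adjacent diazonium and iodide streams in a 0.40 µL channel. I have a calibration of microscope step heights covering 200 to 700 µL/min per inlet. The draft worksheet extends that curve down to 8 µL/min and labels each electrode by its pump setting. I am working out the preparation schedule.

The whole plot depends on those thickness labels, and I can't trust the extrapolated ones. Radical generation also makes iodine, an extremely fast radical trap. With long residence it apparently wins out over better mixing, so the electrode labeled 3 nm might carry only 1 nm. We could then wrongly conclude that thickness hardly affects electron transfer.

I'll make the series by varying duration at one well-chosen flow. Volume divided by total flow gives 0.2 seconds at 60 µL/min per inlet, a reasonable first guess. Support for that optimum is sparse and geometry matters, so I'll compare 20, 60 and 180 at equal times. The tallest step at a fixed position will identify my working flow. I'll also scan lengthwise, since a rise followed by a decline would warn me against going slower.

The thinnest electrode can come from a fast-flow run. For the others, I'll book several minutes and roughly two hours at the working flow, because later layers grow slowly. Each label will come from a measured scratch depth beside the area used for electrochemistry, where I'll also check for holes.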